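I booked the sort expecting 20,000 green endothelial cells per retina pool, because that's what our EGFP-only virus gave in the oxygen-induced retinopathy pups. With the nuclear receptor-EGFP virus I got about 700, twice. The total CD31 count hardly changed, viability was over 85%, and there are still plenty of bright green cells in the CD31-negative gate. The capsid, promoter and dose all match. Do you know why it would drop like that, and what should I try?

Cargo, especially a transcription factor like yours, can change which cells turn green, so EGFP-only yields can mislead. My best bet is that endothelial cells take up the virus but express or tolerate the receptor poorly. The bright CD31-negative cells argue against failed delivery.

Sort CD31-positive cells regardless of EGFP, and compare vector DNA and transgene RNA (with a no-RT control) between viruses:

1. If both match, suspect protein turnover, especially with a fusion. Look for dim cells below your gate and try EGFP-2A-receptor.
2. If only RNA drops, suspect silencing or transcript instability. Recode the insert or try another endothelial promoter.
3. If DNA drops too, transduced cells may have died earlier, which total counts and viability can miss. Check earlier flat mounts for cleaved caspase-3 and try weaker expression.

If the RNA is there, bulk CD31-positive cells may serve for your readout, though with a diluted effect. Otherwise, plan around 700 per pool, and pilot any redesigned construct in retinopathy pups before booking.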